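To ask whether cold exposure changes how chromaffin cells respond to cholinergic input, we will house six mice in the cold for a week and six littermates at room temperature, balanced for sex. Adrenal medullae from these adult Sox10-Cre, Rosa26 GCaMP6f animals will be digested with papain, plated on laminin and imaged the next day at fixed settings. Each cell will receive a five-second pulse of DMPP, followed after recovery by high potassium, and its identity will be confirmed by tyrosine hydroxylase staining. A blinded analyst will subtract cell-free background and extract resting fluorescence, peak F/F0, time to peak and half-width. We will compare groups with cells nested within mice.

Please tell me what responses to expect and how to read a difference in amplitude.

Most healthy chromaffin cells should answer DMPP with a rise in fluorescence within a few seconds and a slower decay, as nicotinic depolarization opens voltage-gated calcium channels. High potassium should give a comparable or larger response. A week of increased splanchnic drive could plausibly enhance the DMPP response, but I would not bet heavily on the direction, since adaptation could also reduce it.

Sox10-Cre labels adrenal glia too, but the tyrosine hydroxylase stain deals with that, provided cells are scored as positive or negative, since cold may raise staining intensity. Papain and overnight culture affect both groups, so they are more likely to erase a difference than invent one. A null result would therefore apply only to isolated cells a day later. Blinding and nesting already cover selective measurement and inflated sample size.

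My main concern is the denominator. If cold raises resting calcium, F0 rises and peak F/F0 falls even when the peak calcium concentration is unchanged, so a more active cell could look less responsive. Indicator abundance largely cancels in the ratio, but resting calcium does not. Fortunately, fixed settings and background subtraction make resting and peak fluorescence comparable between groups, although brightness alone cannot separate calcium from expression. GCaMP6f could also compress large responses, which is less of a worry wherever potassium drives the same cell clearly higher.

I would run the experiment as designed and read amplitude alongside the resting and potassium measurements. A DMPP difference with similar F0 and potassium responses points to altered nicotinic responsiveness or its coupling to depolarization. A parallel change in both responses suggests calcium channels or calcium handling. Lower ratios with higher F0 and unchanged raw peaks suggest a baseline shift, and should not be reported as weaker cholinergic sensitivity.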